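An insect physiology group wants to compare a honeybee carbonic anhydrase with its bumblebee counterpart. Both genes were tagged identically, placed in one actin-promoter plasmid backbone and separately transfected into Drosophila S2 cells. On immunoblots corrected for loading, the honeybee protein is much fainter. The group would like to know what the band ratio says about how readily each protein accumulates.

Both genes have been observed in only one backbone, behind one 5′ untranslated region. To see why that matters, write the corrected signal as

S(p,v) = P(p) × V(v) × I(p,v),

where P is the protein's own contribution, V is the vector's general strength, and I describes how that vector suits that particular coding sequence. For proteins A and B, it follows that

R(v) = S(A,v)/S(B,v) = [P(A)/P(B)] × [I(A,v)/I(B,v)].

Sharing a vector cancels V but leaves the I terms, which could account for the entire gap. Replicates retain those same terms. Adding another vector lets P cancel too:

Q = R(2)/R(1) = [I(A,2)/I(B,2)] / [I(A,1)/I(B,1)].

The group should therefore place both genes behind a different 5′ untranslated region in a second backbone, preserving tags and start-codon context. They should blot all four constructs together in the linear range, repeating with independent plasmid preparations.

If Q reliably departs from one, the comparison depends on the vector. If R(2) is near one, neither protein is inherently scarce. An unchanged gap supports, without proving, an intrinsic cause. Whether I often matters in insect cells is uncertain, so Q must be measured.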